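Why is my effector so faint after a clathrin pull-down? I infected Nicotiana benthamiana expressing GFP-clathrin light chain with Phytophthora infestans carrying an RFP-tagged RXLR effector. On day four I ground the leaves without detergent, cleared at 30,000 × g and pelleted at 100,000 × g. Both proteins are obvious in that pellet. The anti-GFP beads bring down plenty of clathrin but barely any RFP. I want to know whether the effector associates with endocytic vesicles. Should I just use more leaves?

The material you want probably went out with your clearing pellet. Repeat the preparation, gently resuspend the 30,000 × g pellet in detergent-free buffer and put that on the beads.

In this system, effectors tend to co-purify well from that fraction and poorly from the later one. The likely explanation is slow uncoating, which leaves clathrin on plant endosomes much bigger than a textbook coated vesicle. Seeing RFP and GFP in one crude pellet only tells you that they sediment together. They may be on different particles.

Keep a 100,000 × g capture for comparison and load eluates representing equal leaf mass. Look at RFP alone and RFP divided by recovered GFP. There is no dependable figure for the gain, as the evidence is qualitative and covers few effectors. Dense inoculation helps too, because loaded vesicles are scarce.

If a band appears, repeat with Ara6 as bait. Make sure the beads exclude other organelle markers, an RFP-tagged apoplastic protein and a cytoplasmic version of your effector. That supports specific association, although it does not show that the effector is inside.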